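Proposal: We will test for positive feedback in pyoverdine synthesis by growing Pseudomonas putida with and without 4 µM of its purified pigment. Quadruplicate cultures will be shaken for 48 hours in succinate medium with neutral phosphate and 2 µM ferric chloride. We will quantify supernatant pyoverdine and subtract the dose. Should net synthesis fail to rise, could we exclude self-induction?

Review: Counting the supplement as new pigment would be the usual objection, but your subtraction handles it.

My concern is that the comparison group can generate the stimulus unaided, and a response already under way is hard to provoke further. An overactive immune sensor can similarly seem inconsequential in mouse intestine, probably because gut microbes elicit its signal in normal mice as well.

Your controls will be short of iron and producing pyoverdine heavily. The supplement additionally relieves that shortage, so synthesis should fall, and you could reject feedback that exists.

The choice of salt sets this baseline. At 2 µM, ferric chloride induces synthesis, while fresh ferrous sulfate can repress it throughout your incubation with no chelator. Please include a series receiving pyoverdine and then freshly dissolved, filtered ferrous sulfate to 2 µM. Since strains may differ, show that its controls grow with almost no pigment, and base your conclusion on that series.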